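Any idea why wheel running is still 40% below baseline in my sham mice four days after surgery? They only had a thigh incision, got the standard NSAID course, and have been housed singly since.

My best bet is ordinary recovery, with some lingering incision soreness. Wheel running is sensitive to discomfort, a thigh wound stretches with every stride, and a typical NSAID course has worn off by day four. Running often recovers within a few days of a skin incision, but can take one to two weeks if muscle was separated.

Single housing comes next, if baseline was recorded while they lived in groups. Isolation and a colder, unfamiliar cage can change activity, so provide ample nesting material and keep the same wheel. Also look for a tight clip, swelling, discharge or an opening wound. Less likely is NSAID injury to the gut or kidneys, so recheck the drug, dose, dilution and duration. It moves up the list if they had several days of meloxicam in water at around 20 mg/kg/day, which can injure the gut and may itself reduce running. In that case, ask the vet to change the regimen. Wound problems, continuing weight loss, hunching or dark feces warrant a call to the vet today.

The quickest check is to weigh and examine each mouse, spin each wheel to confirm that it turns and counts properly, and plot individual running by night. A steady climb suggests normal healing, a dip after the last dose suggests pain, and a flat reduction in healthy-looking animals points to housing, equipment or possibly the drug. One or two poor runners suggest individual complications. If pain seems likely and there are no signs of toxicity, ask the vet about another analgesic dose before lights out, since a rebound would support that explanation. After high-dose meloxicam, use a non-NSAID for this, because mice with gut injury can look well.

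If they look well, keep recording through days 10 to 14 and compare your experimental group with these concurrent shams. Next time, house them singly with wheels for two weeks before taking a three-night baseline. If the deficit persists, add a group given only anesthesia and the NSAID.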